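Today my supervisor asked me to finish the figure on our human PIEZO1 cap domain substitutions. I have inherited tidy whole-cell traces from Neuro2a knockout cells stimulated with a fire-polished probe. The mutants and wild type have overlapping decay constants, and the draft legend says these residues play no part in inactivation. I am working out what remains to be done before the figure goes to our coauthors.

A quick sign-off could dismiss residues that the channel really needs. Those traces assume a steady stimulus, yet only the probe's depth was steady. I should expect much of the force to disappear within tens of milliseconds as the cell gives way. Deactivation could then make a poorly inactivating mutant look ordinary, and extra cells would not reveal it.

My next job is therefore pressure clamp on the whole set. I will hold cell-attached patches at −60 mV in high potassium, map their pressure responses with 500 ms steps, and average peak-to-end ratios at three almost saturating levels. Wild type should be somewhere around 5, whereas about 2 would suggest a defect, though my matched controls decide.

Then I will ask whether half a second at −20 mmHg suppresses an immediate −60 mmHg response equally in mutants and wild type. Both tests must agree with wild type before that legend survives.

Not every lab finds the same gap between stimuli, so I will measure ours with a recognised inactivation mutant. For now, these residues' role stays open.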